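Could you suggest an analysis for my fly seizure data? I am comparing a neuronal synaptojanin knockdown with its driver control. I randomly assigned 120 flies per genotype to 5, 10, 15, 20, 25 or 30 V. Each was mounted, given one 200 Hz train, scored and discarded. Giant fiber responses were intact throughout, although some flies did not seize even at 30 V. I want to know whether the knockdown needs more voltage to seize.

Go ahead with an ordinary dose-response analysis. Fit a logistic regression of seizure outcome on log voltage and genotype, check the fit and whether the slopes differ, and report each genotype's voltage for 50% seizing with a confidence interval, provided your range covers it.

Failures to seize can mislead when one fly climbs through several voltages, because earlier weak trains may protect it against later ones. Each of your flies received only one train, so no earlier train could have changed its response. You need no additional group on a different schedule.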